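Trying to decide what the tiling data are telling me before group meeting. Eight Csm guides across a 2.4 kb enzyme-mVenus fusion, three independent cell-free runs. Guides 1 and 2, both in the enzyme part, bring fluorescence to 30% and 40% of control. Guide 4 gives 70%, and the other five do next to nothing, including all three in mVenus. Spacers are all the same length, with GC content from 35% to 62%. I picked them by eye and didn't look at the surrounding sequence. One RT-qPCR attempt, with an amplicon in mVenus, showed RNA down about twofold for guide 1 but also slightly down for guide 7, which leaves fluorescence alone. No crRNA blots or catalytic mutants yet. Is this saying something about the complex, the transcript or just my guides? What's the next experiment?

Assuming they're numbered from the 5' end, my best bet is target position. Your complex works, and active Csm can repress at early sites yet leave fluorescence alone at late ones. That isn't a firm rule, and eight guides can't separate guide quality from position. First confirm that each is antisense to the mRNA, then check crRNA folding, target accessibility and pairing between the repeat tag and the target's 3' flank, which blocks Cas10 activation. The single qPCR says little: guide 7's dip could be noise, and cleaved fragments still amplify.

Next, move the targets for guides 1 and 7, with about 20 bases of flank, into the same early site and, separately, the same late site in a reporter lacking both, keeping the frame. If both work only early, it's position. If only guide 1 works, suspect guide 7 or its flanks and blot the crRNAs. Save the Csm3 catalytic mutant and qPCR across each cut site for afterwards.

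At group meeting, I'd say repression seems to favor early targets, with the mechanism still open.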